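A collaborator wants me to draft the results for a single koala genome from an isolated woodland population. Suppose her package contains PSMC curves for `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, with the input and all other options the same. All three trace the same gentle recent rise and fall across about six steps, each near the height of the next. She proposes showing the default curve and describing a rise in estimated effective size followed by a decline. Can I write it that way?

The usual approach is to read the default curve as it stands, and its weakness is that an artifact confined to one recent interval can pass for a boom and crash. Automatically substituting a split curve has its own weakness, as that cures the spike in certain koala genomes and brings one about in others. Those problems concern a solitary step far above the ones beside it.

Her curve has no such step. The rise is spread over about six, and her package already shows the same shape with the first interval whole, halved and quartered. When the three agree without spikes, the default is the one to keep. I have nothing to select among, and hunting for a setting that flattened this broad feature would be a mistake.

I'll use her figure, give the pattern and scaling values in its legend, and note that the two other settings produce a matching trajectory. The results will say, as she proposes, that estimated effective population size rose gradually and then declined.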